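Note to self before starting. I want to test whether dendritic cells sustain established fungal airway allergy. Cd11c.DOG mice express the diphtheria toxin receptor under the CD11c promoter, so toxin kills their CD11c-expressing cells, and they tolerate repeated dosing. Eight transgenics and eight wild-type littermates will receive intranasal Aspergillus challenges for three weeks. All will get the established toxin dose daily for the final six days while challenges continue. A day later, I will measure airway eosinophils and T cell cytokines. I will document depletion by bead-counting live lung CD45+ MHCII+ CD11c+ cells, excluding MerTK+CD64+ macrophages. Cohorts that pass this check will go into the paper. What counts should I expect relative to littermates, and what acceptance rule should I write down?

The tempting expectation is a nearly empty gate, with a rule such as 80% depletion. Before writing that down, let's ask what will occupy the gate after six days of killing cells in a lung that is still being challenged.

Could the toxin simply stop working? Neutralizing antibodies are unlikely to matter much within six days, and the dose is established. Nonspecific toxicity is covered by the dosed littermates. I expect resident dendritic cells to die.

Replacement is harder to dismiss. Aspergillus keeps recruiting monocytes, and, from general knowledge of these models, dendritic cell ablation itself promotes myeloid expansion. Arriving monocytes can acquire CD11c and MHCII during the day after the last dose, having had little receptor when toxin was given. Many are CD64-positive but MerTK-low, so excluding only double-positive macrophages leaves them in your count. Activated B cells can fall there too. Beads will count this mixture accurately without telling you what it contains.

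I'd therefore expect a much smaller reduction than the true loss of conventional dendritic cells, and counts could match or even exceed those of littermates. I'm fairly confident that the gate will understate depletion, but unsure by how much. Your check could reject an experiment that worked.

Would a looser threshold solve that? No, because recruitment into this gate also tracks inflammation, which is your outcome. Cohorts whose transgenics happen to have milder allergy would look better depleted and pass more often, biasing the paper towards your hypothesis.

I'd instead count conventional dendritic cells as lineage-negative, CD64-negative, CD26-high cells within your gate, and judge acceptance in a few extra challenged mice of each genotype, taken about twelve hours after the second dose, before much refilling. Because the toxin also hits alveolar macrophages, any benefit will implicate CD11c-expressing cells collectively.

The rule I'd write is that a cohort qualifies if those companion transgenics show at least 70% fewer conventional dendritic cells than their littermates, a judgement fixed in advance. Endpoint counts get reported, but never decide inclusion.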